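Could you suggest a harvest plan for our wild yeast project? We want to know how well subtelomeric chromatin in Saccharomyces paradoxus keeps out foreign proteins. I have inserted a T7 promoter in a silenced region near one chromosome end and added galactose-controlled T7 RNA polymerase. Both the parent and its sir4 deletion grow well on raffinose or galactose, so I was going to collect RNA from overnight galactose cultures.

Your transcripts arise whenever polymerase gets past chromatin, and prolonged exposure lets an initially strong barrier leak. Overnight induction could therefore hide most of the protection.

Raise both strains in 2% raffinose instead. Collect a baseline, supply 2% galactose, and harvest after 0.5, 1, 2, 4 and 8 hours. Calculate reporter/control in the deletion divided by reporter/control in the parent.

Two hours is a reasonable first choice, but it comes from cerevisiae HMR. Confirm that your deletion is then strongly expressing while the parent stays near baseline, and report that time.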